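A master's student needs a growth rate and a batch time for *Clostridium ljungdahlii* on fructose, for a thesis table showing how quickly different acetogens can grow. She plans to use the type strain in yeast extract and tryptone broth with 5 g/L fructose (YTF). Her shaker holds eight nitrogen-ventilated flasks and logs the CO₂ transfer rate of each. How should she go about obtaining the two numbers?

**1. Why is it not enough to average eight flasks of YTF?**

All eight would be short of iron. In plain YTF, this organism's metabolic rate stops climbing while fructose remains, and growth slows. The flasks would agree well, acidify and eventually use all their sugar, so the results would look sound. Yet the batch time would be about twice what the strain achieves with enough iron.

**2. How should she set up the run?**

She should supplement the medium and keep plain controls to check the dose with her own ingredient lots.

- Prepare one batch of anaerobic YTF and divide it in two.
- Give one portion 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate. The full dose removes the plateau, whereas 5 or 10 µM leaves a shorter one.
- Inoculate at least two flasks of each medium from a single actively growing preculture.
- Shake at 37°C under flowing nitrogen, without pH control.
- Log CO₂ transfer rate, and measure optical density (OD), pH and fructose regularly until every batch finishes.

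**3. How should she read the curves, and which belong in the table?**

A short dip early on occurs even with sufficient iron and needs no action. What matters is a sustained level stretch with sugar remaining. An earlier finish or higher OD in the supplemented flasks points to iron shortage, and repeating the comparison with iron(II) chloride will confirm that the benefit comes from the iron in the salt. If supplementation changed nothing and the plateau persisted, she would go on to test buffering, product inhibition and other nutrients.

With iron, she should expect an exponential rise ending in a sharp fall as fructose runs out. From those flasks, she should report the slope of ln(OD) against time during exponential growth and the time to sugar exhaustion, stating the iron addition beside both.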